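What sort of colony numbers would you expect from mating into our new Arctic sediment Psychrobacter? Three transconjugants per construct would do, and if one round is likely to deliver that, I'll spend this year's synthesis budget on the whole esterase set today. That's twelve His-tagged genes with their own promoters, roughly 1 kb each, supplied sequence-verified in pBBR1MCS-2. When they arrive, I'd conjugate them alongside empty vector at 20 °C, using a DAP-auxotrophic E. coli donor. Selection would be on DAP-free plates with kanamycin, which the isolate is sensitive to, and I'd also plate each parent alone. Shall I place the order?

Three colonies is a modest target when a mating can contain a hundred million recipients. A frequency of one in a million would give about a hundred transconjugants. But no transfer frequency is given for this new isolate, and if it cannot maintain the vector, the yield will be zero for all twelve constructs together.

Several ordinary difficulties are already covered. Omitting DAP counterselects the donor without requiring a resistant recipient, kanamycin sensitivity is established, and plating each parent alone will reveal background growth. Mating at 20 °C is a reasonable compromise for a cold-adapted recipient, although it may slow transfer. The inserts are small and sequence-verified, so neither size nor assembly errors should limit recovery.

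None of that shows that pBBR1MCS-2 will establish in this strain. Its host range is broad but does not guarantee replication in a particular environmental Psychrobacter, and results with it in this genus differ between laboratories. Restriction systems could destroy incoming DNA, or the resistance marker could be poorly expressed. These are risks rather than predictions, but they leave anything from no colonies to thousands plausible.

The empty vector would expose such a failure, yet as scheduled it does so only after the year's synthesis money is spent. The genes could be recovered by subcloning, but that would mean rebuilding and verifying twelve constructs that could have arrived in a working backbone. Moving the same control ahead of the purchase costs perhaps one or two weeks and uses materials needed anyway.

Hold the order today and mate empty pBBR1MCS-2 into the isolate under the planned conditions, with the parent controls, confirming a few restreaked colonies as Psychrobacter carrying recoverable plasmid. If one mating gives tens of transconjugants or more, order all twelve as designed, since three each is then likely unless an insert is toxic. If it gives only a few, order and scale up the matings accordingly. If it gives none, find a backbone that does establish, such as an RSF1010 derivative or a Psychrobacter shuttle vector, and have the genes supplied in that.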